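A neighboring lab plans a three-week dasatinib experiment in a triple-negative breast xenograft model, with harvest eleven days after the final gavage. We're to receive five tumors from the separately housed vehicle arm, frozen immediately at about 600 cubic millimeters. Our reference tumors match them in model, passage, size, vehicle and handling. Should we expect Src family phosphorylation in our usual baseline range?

Best answer: Borrowing baseline tissue from the end of a long drug experiment calls for a look at its history, because tissue effects can outlast circulating drug. Tumors exposed to dasatinib for weeks can still have low phosphorylation of Src kinases, their substrates and other targets one to three weeks later. Day eleven falls within that span, so treated tumors could give a falsely low baseline.

Although the cause of that persistence is unknown, it requires exposure to the drug. Your tumors will come from vehicle mice in their own cages, so they have no dasatinib effect to recover from.

Yes, expect your usual range, with ordinary variation between tumors. There is no reason to request a longer wait or a residual drug assay. Keep the tissue frozen, process it as you do your references, and count all five as baseline replicates.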